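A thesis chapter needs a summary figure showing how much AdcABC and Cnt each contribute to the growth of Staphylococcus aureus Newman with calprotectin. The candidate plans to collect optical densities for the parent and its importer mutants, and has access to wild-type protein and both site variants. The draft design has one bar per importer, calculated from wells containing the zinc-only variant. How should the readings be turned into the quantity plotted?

Start from what determines a reading. Optical density depends on the strain s, the protein p and its dose d, so write it as OD(s, p, d). Strains may differ even without protein, which we allow for by defining

G(s, p, d) = OD(s, p, d) / OD(s, no protein).

Calprotectin also inhibits the parent, so the effect of losing an importer is

R(p, d) = G(mutant, p, d) / G(parent, p, d).

Neither division removes p. Wild-type calprotectin has a zinc site and a site for zinc, manganese or ferrous iron, and disabling either creates a different metal environment. The draft figure assumes that R is unaffected, and for adcA that assumption fails. R is below one with the zinc-only variant and not detectably different from one with wild-type protein or the variant retaining the multi-metal site. Cnt mutants fall below one with all three.

The procedure follows from this.

1. Prepare 38% tryptic soy broth and 62% buffer (20 mM Tris, pH 7.5, 100 mM NaCl, 3 mM CaCl2, 10 mM β-mercaptoethanol), with 1 µM each of added manganese and zinc.
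2. Grow parent and mutants across wild-type doses, including zero and 480 µg/ml.
3. Include the double mutant, because R near one for a single mutant can conceal a backup role.
4. Plot wild-type R against dose as the main figure.
5. Run the variants beside wild-type protein at one equal, partly inhibitory dose. Wherever R differs between proteins, substitution would affect the conclusion.

Is this sure to work? You can rely on wild-type protein to address the question about native calprotectin in this assay, and on the adcA discrepancy for Newman at 480 µg/ml in this medium. The same pattern is not established at other doses, so those points must come from your measurements. Draw the main panel from wild-type data and give each variant a labeled panel of its own.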